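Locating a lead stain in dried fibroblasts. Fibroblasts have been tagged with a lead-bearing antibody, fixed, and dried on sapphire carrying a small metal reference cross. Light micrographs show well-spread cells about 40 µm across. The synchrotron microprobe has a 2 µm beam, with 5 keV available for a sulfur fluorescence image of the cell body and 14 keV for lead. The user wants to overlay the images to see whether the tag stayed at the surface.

The key is to map lead first and sulfur last. Even fixed, dried cells can shrink during a 5 keV scan. A later lead map then shows a contracted cell, so surface label falls inside the earlier outline and looks internal. Aligning on the cross removes drift but leaves this deformation.

Dose is a plausible cause. In a thin specimen it scales as fluence × energy × mass energy-absorption coefficient, making it roughly ten times higher at 5 keV than at 15 keV for equal fluence. The evidence is qualitative and varies between labs, so use steps 5 and 6 to check your setup.

1. Photograph every target before exposure. Focus and test dwell times on spare cells, especially at 5 keV.
2. Use the lowest energy that gives a good label peak. For lead, 14 keV works.
3. **Finish all the lead maps before any low-energy exposure**, saving full spectra. If native elements already outline the cells, skip the second scan.
4. **Collect the 5 keV maps last.** Use the shortest dwell that gives a clear edge, since cells can still contract during this pass.
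5. Photograph the cells again, compare dimensions, and look for distortion along the slow scan direction.
6. Fit the spectra and register on the cross. Compare the outline with a native signal, such as zinc, from the first scan. If the edges differ by more than about 2 µm, reduce the dose or take the outline from the first scan or initial photograph.
7. Correct for Pb Mα at 2.35 keV overlapping S Kα at 2.31 keV. Subtract a scaled Pb Lα map, calibrated on a sulfur-free standard, only where the maps align. Otherwise, outline with phosphorus.

Order may matter less with cryogenic samples or much lower doses, which you can test by mapping a spare cell twice.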